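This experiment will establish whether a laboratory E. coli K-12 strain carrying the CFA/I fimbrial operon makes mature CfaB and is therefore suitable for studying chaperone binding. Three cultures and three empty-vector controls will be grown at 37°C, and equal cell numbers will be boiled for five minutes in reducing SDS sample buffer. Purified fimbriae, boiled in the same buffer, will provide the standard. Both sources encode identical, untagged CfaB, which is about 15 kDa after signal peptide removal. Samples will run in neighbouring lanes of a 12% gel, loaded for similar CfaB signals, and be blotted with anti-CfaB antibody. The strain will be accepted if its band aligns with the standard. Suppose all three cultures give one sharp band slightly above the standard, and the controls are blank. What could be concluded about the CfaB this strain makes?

A band present in all three cultures and absent from the empty-vector controls is almost certainly CfaB. The difficulty lies in its position. Identical, untagged sequences exclude a difference in the encoded protein, and boiling both preparations in reducing SDS should separate subunits and release the chaperone. A surviving complex would in any case run far higher. A retained signal peptide, however, would add roughly 2 kDa and produce just such a small shift.

That explanation requires essentially all the detectable protein to have escaped cleavage, since there is only one band. K-12 has a working Sec pathway and signal peptidase, and overloading them would more usually leave a mixture of precursor and mature protein. Complete failure is possible, but it needs better evidence than a slight offset.

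Would identical molecules necessarily align in these lanes? The standard is nearly pure, whereas the sample carries whole cells' worth of protein, salts, lipid and lipopolysaccharide. Matching the CfaB signals does nothing to match that load, and the antibody leaves it invisible. On a conventional 12% gel, a 15 kDa protein runs near the front, where detergent micelles and the short lipopolysaccharide of K-12 also travel. This material can displace a band, and can compress it too, so sharpness is no assurance. All three cultures would share the distortion, while the blank controls contain no CfaB to reveal it. The alignment rule could therefore reject a strain making perfectly mature protein.

The two explanations separate once the standard runs in the same surroundings. Purified fimbriae added to an equal load of empty-vector lysate should rise to the sample's position if the lysate is responsible. Added to the expressing lysate, they should give a doublet if the proteins really differ.

The supportable conclusion is that the strain makes CfaB whose processing is still undetermined. Mature protein displaced by the lysate seems somewhat more likely than pure precursor, though this blot cannot establish it. The strain should be kept, and judged after one further gel containing those two mixed lanes.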